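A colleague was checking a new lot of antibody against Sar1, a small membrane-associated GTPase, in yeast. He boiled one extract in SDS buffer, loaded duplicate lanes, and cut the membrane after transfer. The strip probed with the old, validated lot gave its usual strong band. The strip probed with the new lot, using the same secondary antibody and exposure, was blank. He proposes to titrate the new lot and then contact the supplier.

He should go ahead with the titration and request a replacement if it fails. Boiling can wipe out the signal of even a small, globular membrane-associated protein, so an unheated comparison is normally worthwhile before an antibody takes the blame. Here, though, the old lot gave a strong band from the very same boiled extract. Plenty of target survived heating and entered the gel. The difference between the strips is the primary antibody, so he can keep his sample preparation and use the old lot as the positive control.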